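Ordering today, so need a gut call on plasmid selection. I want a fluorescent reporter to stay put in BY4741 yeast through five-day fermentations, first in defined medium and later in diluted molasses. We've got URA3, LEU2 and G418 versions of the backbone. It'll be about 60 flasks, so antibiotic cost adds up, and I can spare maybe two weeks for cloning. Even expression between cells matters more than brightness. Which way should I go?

Integrate a single copy of the reporter using the G418 marker, then run the flasks without antibiotic. That gives you stable inheritance and much more even expression, and you only pay for G418 on the selection plates. Even CEN plasmids vary in copy number and get lost, and you can't rely on URA3 or LEU2 selection in molasses.

Today, order primers to amplify the promoter, reporter, terminator and kanMX together, with 45 to 60 bases of homology to the HO locus on each end, plus primers to check both junctions. Leave the yeast replication origin out of the amplicon. I'd use the TEF1 promoter, which is reasonably steady across conditions, although any promoter's output will shift in stationary phase.

Transform about 1 µg of DpnI-treated product by lithium acetate, recover in YPD for three to four hours, and plate on YPD with 200 µg/ml G418. Restreak the large colonies, confirm the junctions and freeze three clones. That takes about eight to ten days if the reporter is already in the backbone. Then run those clones for five days without selection and look for a single tight peak by flow cytometry, with the parent as your negative control.

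If integration stalls, a CEN version with URA3 or LEU2 in dropout medium will get the defined medium runs started while you retry with homology arms of about 500 bases. A G418 plasmid is the last resort for molasses, and needs a kill curve there because low pH and high salt weaken the drug.

Do pilot the molasses early. BY4741 needs histidine, leucine, methionine and uracil, and molasses may not supply enough, so add all four along with a nitrogen source. Wash the cells before reading, since molasses adds background fluorescence, and give samples 30 to 60 minutes in air, because GFP and mCherry need oxygen to mature.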